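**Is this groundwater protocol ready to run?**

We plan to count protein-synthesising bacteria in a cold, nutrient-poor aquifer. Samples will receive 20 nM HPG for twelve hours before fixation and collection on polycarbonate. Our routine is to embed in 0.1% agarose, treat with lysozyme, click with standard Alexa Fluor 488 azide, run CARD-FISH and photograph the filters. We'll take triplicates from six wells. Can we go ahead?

**Best answer**

Not yet, because you expect a reagent to wash cleanly out of a mesh with an enormous surface. Many feeble contacts can add up to a firm grip. An enzyme that rearranges sugar chains, for instance, can seem sluggish on cellulose, probably because it gets stuck on the fibres.

Your mesh is agarose, and anything fluorescent that it keeps will be in the picture. With deep-sea samples, embedding before clicking about doubles background, possibly through dye retention. I suspect that your dim cells would vanish likewise, making the aquifer look dormant. Compare background on embedded and bare wedges of one killed sample to find out.

Click the filters bare, wash three times, dry, and then embed for CARD-FISH. Switch to 5–10 µM picolyl azide, which detects roughly twice as many active cells in faint marine samples. Finally, transfer to gelatine-coated slides, aiming for a third of the background, and check cell recovery on one well before sampling all six.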